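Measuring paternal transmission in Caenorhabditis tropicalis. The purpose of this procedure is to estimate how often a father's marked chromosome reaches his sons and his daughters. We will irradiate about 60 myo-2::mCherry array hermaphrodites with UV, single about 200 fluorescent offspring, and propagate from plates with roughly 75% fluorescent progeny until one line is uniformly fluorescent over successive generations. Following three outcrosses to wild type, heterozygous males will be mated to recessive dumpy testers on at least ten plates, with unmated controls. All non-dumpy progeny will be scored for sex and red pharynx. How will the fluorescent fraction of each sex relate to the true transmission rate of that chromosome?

UV irradiation breaks DNA and occasionally allows an extrachromosomal array to be joined into a chromosome. A hermaphrodite carrying one integrated copy gives about 75% fluorescent self progeny, and its homozygous descendants breed true. The myo-2 promoter drives expression in the pharynx of both sexes, and one copy of the integrated array is normally easy to see. Because dumpy is recessive, the testers' self progeny are dumpy and non-dumpy animals are sired by the males, which the unmated controls check.

The marker would misreport transmission if it were still a free array, since free arrays are lost independently of any chromosome. However, such a line would keep producing dark animals. Uniform fluorescence over successive generations is strong evidence of integration, and three outcrosses will remove most unlinked mutations and give any leftover free array further chances to be lost.

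The fluorescent fraction of each sex should therefore equal the true transmission rate of the marked chromosome to that sex, within sampling error. Calculate red sons over all non-dumpy sons, and red daughters over all non-dumpy daughters, checking agreement among plates. With 400 animals of one sex, the 95% interval is roughly five percentage points either way. Independent segregation of an autosome predicts 50% in each sex, and a reproducible excess in one sex with a deficit in the other should be read as real sex-biased transmission.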